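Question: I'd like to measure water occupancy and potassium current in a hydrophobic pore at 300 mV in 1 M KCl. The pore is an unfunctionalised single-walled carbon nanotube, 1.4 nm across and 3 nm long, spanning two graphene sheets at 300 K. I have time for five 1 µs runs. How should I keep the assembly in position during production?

Best answer: The standard choice is position restraints, which raises the question of whether holding a pore's wall also decides how wet it is. That happens when drying depends on the wall rearranging. In the calcium-free BK channel, for example, helices must shift inward and reorient their hydrophobic side chains, so a restrained backbone keeps the pore misleadingly conductive.

Your wall is a single, stiff, covalently bonded cylinder. It has no separate helices to pack together and no side chains to turn, and a tube this narrow does not flatten under ordinary conditions. There is no closing motion for restraints to prevent.

Go ahead and restrain the carbon atoms, using a conventional 1000 kJ/mol/nm². Equilibrate until water occupancy is steady, leave the restraints on for all five runs, and calculate potassium current as the net charge carried through by potassium ions divided by time.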